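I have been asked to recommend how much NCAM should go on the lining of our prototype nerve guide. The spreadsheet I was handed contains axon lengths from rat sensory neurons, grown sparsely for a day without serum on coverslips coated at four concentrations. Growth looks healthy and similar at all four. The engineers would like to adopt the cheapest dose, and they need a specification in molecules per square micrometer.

Glass supports attachment and axon growth even in brief, sparse, serum-free cultures, apparently because cells lay down their own proteins. So I can't call the lowest dose sufficient. These axons might have grown with no NCAM, and coating concentration doesn't tell me surface density anyway. Labs differ on this background, so I'll check our neurons on uncoated coverslips, with laminin as a positive control.

For the specification, I need NCAM to be the only foothold. I'll order hexagonal arrays of 5 nm gold dots spaced 30 to 140 nm apart, verify them by electron microscopy, and cover the intervening glass with polyethylene glycol (PEG) silane. A nickel-loaded thiol-nitrilotriacetic acid linker will orient the ectodomain through a His tag at its membrane-proximal end. Nothing counts unless PEG alone stays essentially empty.

Assuming one molecule per dot, spacing d in nanometers gives 1.155 × 10⁶/d² molecules/µm². I'll find where attachment and growth each fail, then propose a tested density comfortably above both, to be confirmed on the guide material.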